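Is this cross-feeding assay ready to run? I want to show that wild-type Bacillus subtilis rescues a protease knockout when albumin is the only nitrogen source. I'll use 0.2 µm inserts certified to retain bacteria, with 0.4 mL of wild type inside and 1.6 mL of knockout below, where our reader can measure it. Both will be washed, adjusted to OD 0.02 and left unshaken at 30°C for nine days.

Best answer: People usually ask whether wild-type cells could slip through and fake a rescue, but your inserts deal with that. Look instead at how many cells are feeding for each one that digests. Wherever an enzyme's products are open to all, its makers bear the whole expense for only part of the return. If that part gets too small, they probably can't multiply, and their dependants go hungry with them.

Matching your ODs doesn't match your cell numbers. The knockout has 1.6 of the 2.0 mL, so it starts at 80% of the connected population. On albumin, that can leave both Bacillus strains without measurable growth. You could report no rescue from a wild type quite capable of providing it.

Reverse the placement, with 1.6 mL of wild type below and 0.4 mL of knockout above, and sample the insert for your readings. At 20% knockout, both should grow. Include knockout alone as your baseline, and run the pairing on glutamate for about three days to confirm that both inocula are healthy.

Don't take those percentages as universal. The Bacillus evidence is narrow and other labs' findings are mixed, with cocultures of some species catching up with or surpassing pure producers. Check yours by keeping the new layout and adjusting densities to give 20%, 50% and 80% knockout, at two albumin concentrations. Allow nine days at first, and keep reading any mixture that is still climbing.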